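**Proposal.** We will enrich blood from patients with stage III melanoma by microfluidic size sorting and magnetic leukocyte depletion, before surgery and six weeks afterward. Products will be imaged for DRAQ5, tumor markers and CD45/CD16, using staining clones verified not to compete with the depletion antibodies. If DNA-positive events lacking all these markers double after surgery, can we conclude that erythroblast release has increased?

**Review.** Many readers will suspect leukocytes whose epitopes are masked by the depletion antibodies, but your noncompeting clones answer that.

My concern is that a leftover category is being read as one kind of intact cell. When a method retains large objects and discards those with recognizable surfaces, its leftovers include remnants with no cell surface at all. A change in the total could come from either cells or remnants.

In this system, bare nuclei can be the single largest background class, at about three for every erythroblast, although evidence is sparse and patients vary. Your measure would overcount erythroblasts, and could double without any change in them. It would establish only a rise in an unconfirmed mixture, probably led by bare nuclei.

Please add glycophorin A to identify erythroblasts, CD41 for megakaryocytes and fluorescent concanavalin A for nuclear envelopes. Calibrate the lectin on intact cells and isolated nuclei. With leukocytes, these classes can explain more than 90% of background. At both visits, report each per milliliter of input blood, resting the erythroblast claim on glycophorin A and listing concanavalin A-positive, lineage-negative events, checked in brightfield, separately as bare nuclei.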